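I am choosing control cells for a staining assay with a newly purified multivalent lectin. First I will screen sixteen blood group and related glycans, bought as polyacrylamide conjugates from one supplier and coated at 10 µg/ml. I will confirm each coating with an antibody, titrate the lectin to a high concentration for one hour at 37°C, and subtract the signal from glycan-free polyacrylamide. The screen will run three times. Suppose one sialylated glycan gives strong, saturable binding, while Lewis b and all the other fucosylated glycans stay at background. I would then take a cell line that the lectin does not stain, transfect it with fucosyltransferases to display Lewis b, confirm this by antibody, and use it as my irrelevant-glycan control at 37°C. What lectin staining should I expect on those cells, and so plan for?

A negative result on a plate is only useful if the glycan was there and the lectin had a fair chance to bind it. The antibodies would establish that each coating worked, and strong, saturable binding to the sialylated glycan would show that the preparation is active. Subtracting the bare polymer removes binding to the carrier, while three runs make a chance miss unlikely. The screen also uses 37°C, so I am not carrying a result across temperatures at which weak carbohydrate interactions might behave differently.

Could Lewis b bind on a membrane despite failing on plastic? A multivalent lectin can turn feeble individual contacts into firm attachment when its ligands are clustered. That depends on the sugars being at a spacing and orientation it can use, and my screen offers only one arrangement. The conjugates share a backbone and probably a linker design, so all the fucosylated glycans could fail for a common reason. An antibody shows that Lewis b is present, but it may tolerate a presentation that the lectin cannot. Likewise, the sialylated positive shows only that this format suits that ligand. On cells, Lewis b will sit on longer protein-linked and lipid-linked chains that can move and cluster, and the unstained parental line tells me nothing about a glycan it lacks.

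I therefore cannot assume background staining. The transfectants may be negative, but they could bind the lectin specifically, and the screen does not tell me how likely that is. Treating such a signal as nonspecific would lead me to subtract real binding. Before giving these cells any role as a control, I will stain them beside empty-vector cells at 37°C across my working lectin concentrations. If the two match, I can use them. If the transfectants are brighter, I will regard Lewis b or another product of the transferases as a candidate ligand and choose a different control.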